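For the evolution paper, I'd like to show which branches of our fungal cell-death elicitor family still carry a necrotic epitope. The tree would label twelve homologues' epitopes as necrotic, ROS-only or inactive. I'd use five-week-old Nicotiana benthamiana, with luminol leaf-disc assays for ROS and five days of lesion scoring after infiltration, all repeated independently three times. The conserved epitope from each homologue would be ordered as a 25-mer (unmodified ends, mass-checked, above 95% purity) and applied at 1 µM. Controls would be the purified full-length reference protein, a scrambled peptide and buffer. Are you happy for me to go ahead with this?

On a leaf disc, a 25-mer reaches receptors at the cut edge quickly, and a few minutes of binding can produce a ROS burst. Infiltrated into a leaf, the same peptide has a harder task. The water clears within an hour or two, leaving a short, probably flexible chain with unprotected ends among apoplastic proteases. Cell death may require signalling that lasts much longer than the peptide does. It may also require a shape, disulfide or second contact that only the folded protein supplies.

An epitope that causes necrosis within its parent protein could therefore score as ROS-only or inactive when supplied alone. Homologous peptides could also be cleaved at different rates, giving a pattern that follows the branches and looks like evolutionary loss. Mass checks and 95% purity make a wrong product unlikely, but say nothing about survival in the leaf. Five days is ample for lesions to develop, and three repeats will cover plant variation, yet each repeat would carry the same bias.

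The controls would not separate these explanations. Buffer and scrambled peptide cover wounding and nonspecific effects, while the full-length reference shows that the plants can respond to the intact protein. Nothing you describe shows that an epitope from a known necrotic protein can kill tissue as a free 25-mer at 1 µM. Some peptides can, so this is a risk, but two of your three labels depend on trusting an absent lesion.

Before buying all twelve, I would order just the reference protein's own 25-mer and its scramble, and run both assays beside the full-length protein at equal molarity. If that peptide reproducibly causes necrosis, go ahead with the panel, describing the labels as peptide activity at 1 µM. If only the protein causes lesions, switch to testing the twelve epitopes swapped into the reference protein, because the free peptides would not tell you which branches have lost necrotic activity.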